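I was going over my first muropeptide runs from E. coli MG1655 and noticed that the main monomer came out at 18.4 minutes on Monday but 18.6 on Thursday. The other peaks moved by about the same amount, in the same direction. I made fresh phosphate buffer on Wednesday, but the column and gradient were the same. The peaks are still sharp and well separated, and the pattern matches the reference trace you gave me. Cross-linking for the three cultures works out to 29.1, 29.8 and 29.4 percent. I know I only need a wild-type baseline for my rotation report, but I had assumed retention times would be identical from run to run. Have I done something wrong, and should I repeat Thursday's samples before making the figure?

You haven't done anything wrong, and there is no need to repeat Thursday's samples. A shift of 0.2 minutes is about 1 percent, which is normal between days. The fresh buffer is the likeliest reason, because muropeptide retention is sensitive to small pH differences, though a change in column temperature can do the same.

What matters is that the peaks moved together, stayed well resolved and still match the reference. Cross-linking is calculated from relative peak areas, so the shift doesn't affect it, and your three values agree very well.

For the report, I would do the following:

1. Show one representative chromatogram, with the main peaks labeled and the detection wavelength stated. If you prefer to show all three, stack them with a vertical offset and mention that they were run on two days.
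2. Report cross-linking as 29.4 ± 0.4 percent (mean ± SD, three cultures), and show the individual points if you plot it.
3. Use the same integration settings and peak set for every run, checking that any automatic retention windows still caught the right peaks on Thursday.
4. Give the medium, harvest OD and cross-linking formula in the methods, and say that peaks were assigned by comparison with the reference trace.

For future runs, make enough buffer for the whole series and freeze a few aliquots of a wild-type digest to inject at the start of each day. Troubleshooting is only warranted if peaks begin to merge, broaden or drift steadily, so go ahead and make the figure.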